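Why would supplying more give you less? Tooth enamel bearing a growth-guiding peptide rebuilds ordered crystals in artificial saliva, but collects jumbled mineral in a strongly supersaturated bath. Mineral probably precipitates there regardless of the surface meant to organise it.

Likewise, bacteria strongly induced to make the fluorescent protein smURFP leave most of it without pigment, probably because pigment synthesis lags. Gentler induction fills a much larger share. In each case, hurrying one process spoils the finished product.

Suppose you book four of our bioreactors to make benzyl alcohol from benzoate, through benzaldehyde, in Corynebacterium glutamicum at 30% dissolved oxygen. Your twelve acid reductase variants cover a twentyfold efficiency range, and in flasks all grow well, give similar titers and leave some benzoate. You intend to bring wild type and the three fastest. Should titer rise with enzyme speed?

The reductase is your counterpart to the rich bath or strong inducer, and aldehyde removal is what may lag. Benzaldehyde can also harm the cells making it, so titer could fall as speed rises, with little warning from low-flux flasks. We can only suspect this for your organism, and your booking should test it.

A markedly slower enzyme can be the best fermenter performer despite average flask titer and unused substrate. Please rank your variants by their kinetics, and bring wild type, the leading flask producer, the slowest that sustains titer, and one from the widest activity gap. Request time courses of alcohol, acid, aldehyde and biomass. Overload should show as better growth and conversion at lower activity.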